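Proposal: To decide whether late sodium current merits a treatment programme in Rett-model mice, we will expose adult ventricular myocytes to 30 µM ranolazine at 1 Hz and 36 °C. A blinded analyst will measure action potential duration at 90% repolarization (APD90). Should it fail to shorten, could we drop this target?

Review: This decision equates a compound's effect with its target's role. The two diverge whenever the compound reaches the measurement by another path. In amyloid research, an inhibitor of one route to harmful protein clusters also disarms clusters already made, so their origin is misassigned.

Here the other paths are the remaining currents that shape APD90. An action that delays repolarization could bury the benefit and cost you a valid target.

Under these conditions, ranolazine prolongs APD90 even as it inhibits late current. Mice have little IKr, its recognised off-target, so other currents are presumably affected. Please base the decision on the more selective eleclazine at 10 µM, with block confirmed in voltage clamp. Include vehicle controls and treated wild-type cells, because healthy action potentials also shorten, and shortening alone would not show a disease-specific benefit.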